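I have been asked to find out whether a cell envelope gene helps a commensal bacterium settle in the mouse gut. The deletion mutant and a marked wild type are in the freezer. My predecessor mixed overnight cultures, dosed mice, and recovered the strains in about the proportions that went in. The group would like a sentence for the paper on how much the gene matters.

I can't call it dispensable yet. Envelope mutants can be misshapen while growing but normal in stationary phase, so overnight cells might pass through gut stresses before their weakness appears. How often this happens is unknown, so I'll check ours. I'll image both strains in both phases, then run stationary and exponential competitions at matched viable doses. For each mouse, I'll divide the recovered mutant/wild-type ratio by its inoculum's plated ratio, then compare the logged indices between arms. Only if both indices sit near one will I write that the gene contributes little here.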